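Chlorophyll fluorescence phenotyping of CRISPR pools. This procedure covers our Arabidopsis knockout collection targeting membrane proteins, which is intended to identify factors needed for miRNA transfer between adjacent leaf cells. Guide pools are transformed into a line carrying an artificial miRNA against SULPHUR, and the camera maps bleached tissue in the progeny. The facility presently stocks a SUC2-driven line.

1. Transform an ATML1-driven reporter instead. Its epidermal miRNA must cross secondary plasmodesmata to bleach mesophyll. SUC2 bleaching partly reflects primary plasmodesmata and phloem transport, which can hide local defects.
2. Calculate bleached area over rosette area, flagging partial blade regreening against the parent. Severe defects are often lethal.
3. Assay SULPHUR mRNA in isolated epidermis. Parental levels show that silencing still works at the source.
4. Hold knockouts with reduced miRNA until you have their mesophyll/epidermis miRNA ratio. Movement mutants can have less overall, and a ratio below the parent's suggests impaired transfer.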